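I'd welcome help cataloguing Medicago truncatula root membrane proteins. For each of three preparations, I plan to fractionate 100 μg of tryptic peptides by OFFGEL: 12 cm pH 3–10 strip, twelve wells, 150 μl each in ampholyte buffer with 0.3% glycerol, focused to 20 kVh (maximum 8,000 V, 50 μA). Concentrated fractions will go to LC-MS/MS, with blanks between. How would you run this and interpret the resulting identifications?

Let's follow a protein from the root. It pellets with membranes, alongside ribosomes and trapped soluble proteins, which a carbonate wash reduces. Trypsin releases its loops, while hydrophobic segments often remain undigested or stick to plastic.

Next, the peptides migrate to their pI. Could only 0.3% glycerol spread them across wells? Glycerol raises viscosity and limits drying and water transport, but the immobilized gradient and field do the focusing. We would need severe smearing or dry wells to lose many identifications. Modest sharing between neighbours is likelier, and harmless for a catalogue.

At recovery, some peptide stays in the gel. Concentration then enriches everything nonvolatile, so low glycerol helps, leaving only about 0.45 μl per well. Ampholytes also remain and can suppress ionization, which cleanup reduces.

We can run this as planned, desalting beforehand, keeping electrode pads wet, focusing to 20 kVh and cleaning fractions on C18. We should find most peptides in one or two adjacent wells, with uneven totals and broader basic fractions. We then search all fractions together at 1% peptide and protein FDR, check blanks for carryover, and report protein groups with their recurrence and predicted membrane anchors. Detection establishes presence in the membrane preparation, while nondetection says little about very hydrophobic proteins.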